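If you tested groundwater for a living, you would take it for granted that a colony growing without cysteine, and failing the latex antibody test, isn't Legionella pneumophila. Occasionally you would be wrong. Nobody knows why some isolates behave that way, but PCR identifies them and routine confirmation misses them.

If you built mass spectrometry libraries, you would expect every identified glycan to be exported. But FragPipe 22.0's default workflow passes only those catalogued in UniMod, so your coverage quietly shrinks. Each procedure mistakes being conventional for being real.

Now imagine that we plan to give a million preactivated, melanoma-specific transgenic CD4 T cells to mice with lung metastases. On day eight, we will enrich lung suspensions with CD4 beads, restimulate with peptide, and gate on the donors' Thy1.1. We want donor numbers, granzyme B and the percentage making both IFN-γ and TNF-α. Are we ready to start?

Notice that we, too, screen on an expected property before consulting better evidence of identity, so exceptions never get a hearing. The beads are our latex test or catalogue, and Thy1.1 is our PCR. We will get too few donors. And whereas the spectroscopist can reopen the original identifications, our rejects go down the sink, so the change must come before harvest.

In this model, a large share of lung donors can be CD4-negative by a week. They carry more granzyme, kill better and make both cytokines less often. Our plan would understate cytotoxicity and overstate polyfunctionality. So drop the beads. Gate live singlets, then Thy1.1, against tumour-bearing mice given no cells. Split by CD4 last, taking the proportions from an unstimulated aliquot, and report every measurement for all donors and each subset.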